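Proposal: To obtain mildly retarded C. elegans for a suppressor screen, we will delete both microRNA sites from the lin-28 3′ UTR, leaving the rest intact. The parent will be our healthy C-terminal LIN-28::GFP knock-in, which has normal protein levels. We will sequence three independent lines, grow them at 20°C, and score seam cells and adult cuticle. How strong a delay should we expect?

Review: The usual objection to UTR editing is that positive elements get lost too, but your deletions spare the surrounding sequence.

My concern is that a labelled molecule is being asked to do the native one's job. An attachment can get in the way of working contacts while routine checks stay normal. The A2A adenosine receptor with a bulky tag on its inner tail binds antagonist perfectly well, yet needs far more agonist to signal, probably because the tag hinders its signalling partner.

Your worms' health and protein levels offer the same limited comfort as that binding assay. C-terminal GFP slightly weakens LIN-28, and development is delayed only once activity passes a threshold. Expect late larval fluorescence to rise four- to fivefold in animals that look essentially normal. You would have nothing to suppress, and might abandon a useful allele.

A tag compatible with ordinary development can still hide an overexpression phenotype, so please make the identical deletion in untagged worms. Inject them separately, since crossing cannot practically part GFP from an edit so close by. Keep both parents as controls, measure derepression in the tagged pair, and confirm by RT-qPCR that mRNA changes similarly in both backgrounds. Pilot 15°C as well, where the defects are stronger. Score the delay in the untagged mutant, and use that line for the screen.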